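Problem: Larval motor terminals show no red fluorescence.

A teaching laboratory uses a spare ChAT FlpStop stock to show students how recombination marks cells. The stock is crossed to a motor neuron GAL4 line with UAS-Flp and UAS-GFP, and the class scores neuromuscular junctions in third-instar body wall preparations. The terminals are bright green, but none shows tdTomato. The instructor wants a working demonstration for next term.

The usual response is to replace the stock or add more Flp, which assumes that a UAS reporter works wherever it is inserted. A reporter inside a gene can stay dark in cells that do not express that gene, and these motor neurons use glutamate.

1. Confirm their transmitter, then predict each allele separately. ChAT should label few or none, while VGlut is the better candidate. Cholinergic Mi1 neurons show the reverse, with ChAT bright and VGlut dark.
2. For each larva, divide red-and-green terminals by green terminals. This sets a lower bound on inversion.
3. Cross the ChAT stock to nSyb-GAL4 with UAS-Flp, and look for patterned labelling in the central nervous system. If there is none, question the stock or cross.
4. Test the motor driver and Flp with an allele known to label motor neurons.

If both controls work, accept the zero and teach with the allele that labels. Silencing is a hypothesis drawn from one other cell type, so these controls matter in larvae. Orientation-specific PCR on sorted neurons can establish whether inversion occurred.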